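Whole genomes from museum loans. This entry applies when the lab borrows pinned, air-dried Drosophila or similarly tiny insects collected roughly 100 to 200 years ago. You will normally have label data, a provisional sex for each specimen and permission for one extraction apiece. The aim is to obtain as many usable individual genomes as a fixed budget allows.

1. Request the smaller sex, males in Drosophila, whenever either will serve. Choosing by bulk can backfire, because weak libraries come mainly from larger specimens, possibly through longer decay before they dried. A 1 mg male holds enough DNA, although he supplies just one X, at half depth.

2. Hold most reserve funds for females. Expected weak libraries = females × (1/3 to 1/2) + males × 1/10. These fractions are rough planning figures.

3. Soak each intact insect in lysis buffer with proteinase K for two hours at 56°C. Do not shake it, as the body is fragile.

4. Order paired 50 bp reads. Inserts will be around 50 bp, so longer reads add little.

5. Begin with a shallow run, then reallocate using insert length, mapped fraction and duplication. Insert length says more about eventual breadth than about depth.

6. After the full run, flag anything under 10× depth or 80% breadth. Top up only where unique molecules remain, since exhausted libraries return duplicates. For genomes that stay weak, call the most frequent base at each site and count one allele. This usually keeps them usable.

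7. Verify sex from X depth divided by autosomal depth, about 1 for females and 0.5 for males. Then compare autosomal quality by sex within each collection, so that age and handling cannot mislead you. This matters because the evidence is limited and not every lab sees the difference.

8. Inspect variants found in a single genome. An A/T share of about 60% or more, against roughly 55% in modern flies, suggests deamination. In that case, omit them from analyses sensitive to rare alleles.

Do not carry the size preference over to frozen, ethanol-preserved or quickly dried material, detached legs or much bigger insects.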